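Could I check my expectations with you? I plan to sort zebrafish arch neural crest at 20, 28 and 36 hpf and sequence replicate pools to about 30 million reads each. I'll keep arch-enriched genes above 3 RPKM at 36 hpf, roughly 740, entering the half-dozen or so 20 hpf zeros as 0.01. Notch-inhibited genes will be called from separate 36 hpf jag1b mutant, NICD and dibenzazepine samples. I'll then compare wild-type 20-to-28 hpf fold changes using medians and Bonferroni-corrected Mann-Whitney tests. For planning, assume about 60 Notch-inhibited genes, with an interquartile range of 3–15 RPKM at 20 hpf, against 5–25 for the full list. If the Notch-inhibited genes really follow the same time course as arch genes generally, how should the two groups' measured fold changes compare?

I'll follow the transcripts from the embryo onward. Dissociation and sorting lose cells and can induce stress genes, but both gene sets come from the same pools, and a few responders barely move a median. Extraction, library preparation and mapping lose transcripts unevenly, yet each gene's losses largely cancel between stages. RPKM scaling then shifts both groups together.

At the division step, I wonder whether lower starting expression inflates the Notch-inhibited ratios. For a roughly 2 kb transcript, 3 RPKM at 30 million mapped reads means about 180 reads, against 300 at 5 RPKM. Counting noise is about 7% versus 6%, and the resulting bias is under 1%. I'd need counts near single digits for serious inflation. The zeros entered as 0.01 give huge ratios, but even if all six fell among the 60, their median would move only to about the 56th percentile of the remainder.

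Finally, the filter leaves out genes that are low at 36 hpf, but it applies to both groups, and the Notch calls share no measurement noise with these ratios.

I'd therefore expect similar median fold changes and a nonsignificant Mann-Whitney test, comparing the 60 with the other 680 or so.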